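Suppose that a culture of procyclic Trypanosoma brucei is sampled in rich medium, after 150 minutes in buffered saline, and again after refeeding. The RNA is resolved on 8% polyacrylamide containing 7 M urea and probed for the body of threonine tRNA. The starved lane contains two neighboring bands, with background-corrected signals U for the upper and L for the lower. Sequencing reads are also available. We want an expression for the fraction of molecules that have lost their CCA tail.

The usual answer is L/(U + L), which assumes that length alone sets mobility. Mobility also depends on shape, and tRNA hairpins can survive in urea.

Write migration distance as d = d₀ + a − b. Here d₀ belongs to intact tRNA, a is the gain from being shorter, and b is any other slowing that accompanies tail loss. Removing three nucleotides changes length by only about 4%, so a is small, and b can exceed it. For this tRNA on this gel it does, and the trimmed form runs higher. Altered folding is a possible but unproven cause.

Since b cannot be deduced from length, we need an observation that depends on the 3′ end. Deacylate the RNA and ligate an adapter across a splint requiring full CCA. Only intact molecules shift, so L should fall while U remains. Tailless reads should also rise with U during starvation, and U should vanish on refeeding.

When these agree, the body probe's signals can stand for the two populations, giving:

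Trimmed fraction = U/(U + L).

Use unligated signals, and exclude the distant 3′ half.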